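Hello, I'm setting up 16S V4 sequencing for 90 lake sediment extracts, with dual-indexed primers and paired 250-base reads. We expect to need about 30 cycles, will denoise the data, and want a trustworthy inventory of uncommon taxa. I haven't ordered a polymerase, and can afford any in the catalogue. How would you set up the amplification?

Shopping from a catalogue means choosing by the error that sellers report. That can mislead whenever a process makes two kinds of error and the unreported one is harder to repair.

Sellers quote base fidelity, and denoising already cuts base errors about tenfold. Your mixed templates will also form chimeras, partial copies completed on a relative's gene. Callers miss many, which would pad your inventory with nonexistent taxa.

Fidelity won't tell you which enzyme makes fewest. The evidence is narrow, but expect about 8% from Q5 or Phusion and 1% from the less faithful AccuPrime. Shortlist AccuPrime and KAPA HiFi, watching the latter for low yield and primer dimers. Try both on a mock community and several sediments at 20, 25 and 30 cycles. Count mock chimeras against the reference sequences, choose on those, denoised errors and yield, and use the fewest cycles that give enough product.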